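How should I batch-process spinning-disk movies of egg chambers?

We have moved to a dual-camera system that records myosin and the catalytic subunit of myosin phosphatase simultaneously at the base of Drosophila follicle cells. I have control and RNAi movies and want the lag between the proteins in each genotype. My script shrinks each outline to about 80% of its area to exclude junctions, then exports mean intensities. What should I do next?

Add a much smaller region before calculating any lags. This phosphatase mostly rearranges within the basal plane during a pulse, so your mask contains both the spot that gains protein and most of the area that loses it.

With even depletion, the surviving fraction of the local amplitude is p(1 − f)/[f(1 − p)], where p and f are the fractions of the cell covered by the patch and the enclosing mask. For p = 0.2 and your f = 0.8, that is about 6%. Both genotypes could look flat.

Have the script center each cell, make a time average of myosin, and put a small box inside the half-maximum boundary of the brightest nonjunctional patch. Never let the phosphatase channel guide placement, and keep the box stationary within the cell. Export box and whole-cell means, bleach-corrected and mean-normalized. A pulsing box in a steady cell suggests redistribution. Your lag is the peak of the box's myosin-phosphatase cross-correlation.

There is no established box size, so find the smallest with a stable lag and use one sizing rule for both genotypes.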